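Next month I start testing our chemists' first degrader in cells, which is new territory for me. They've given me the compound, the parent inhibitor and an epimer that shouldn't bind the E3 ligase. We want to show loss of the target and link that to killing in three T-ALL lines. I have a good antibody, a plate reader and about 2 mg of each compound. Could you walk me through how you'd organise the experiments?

Establish degradation first, then use those doses and times to test killing.

1. Make 10 mM DMSO stocks and freeze small aliquots. At around 1,000 Da, 2 mg gives 200 µl, which is plenty. Keep final DMSO at 0.1%.
2. In one line, blot tenfold steps from 0.1 nM to 10 µM at 6 and 24 hours. Estimate half-maximal and maximal degradation, remembering that high doses can degrade less (the hook effect).
3. At the lowest fully effective dose, sample at 1, 2, 4, 8 and 24 hours, probing cleaved PARP too. Target loss should precede death. Confirm in the other lines, alongside the epimer and parent.
4. Check the mechanism over four hours, after an hour's pretreatment with 10 µM MG132, 1 µM MLN4924 (for cereblon or VHL) or excess parent. Each should block degradation.
5. Compare all three compounds in all three lines by CellTiter-Glo at 72 hours, using about 5,000 cells per well, threefold dilutions and three independent runs. Confirm death with a caspase assay, since ATP also falls with arrest.

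The epimer is your key comparison, because it should inhibit without degrading. If it kills equally well, degradation probably isn't responsible. If the degrader wins, rescue with a non-degradable target is the strongest follow-up. With a cereblon recruiter, also blot GSPT1, IKZF1 and IKZF3, whose unintended loss can mislead you.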